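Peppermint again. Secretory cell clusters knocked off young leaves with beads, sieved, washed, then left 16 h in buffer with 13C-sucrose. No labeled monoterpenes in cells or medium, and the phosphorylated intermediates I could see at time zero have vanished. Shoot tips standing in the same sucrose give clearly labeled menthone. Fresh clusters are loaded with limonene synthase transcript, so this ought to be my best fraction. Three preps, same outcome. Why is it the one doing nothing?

Isolation is most likely making active cells look inactive. Beads break the clusters' connection to the stalk and leave them permeable to small molecules, so ATP, NADPH and phosphorylated intermediates escape into the buffer. They retain enzymes and transcripts, but cannot sustain the long route from sucrose. Shoot tips work because their glands remain intact and supplied by the leaf.

For sucrose incorporation, label the shoot tips first and isolate the clusters only at harvest. Work cold and freeze at once, since intermediates will still leak during washing. Compare labeled monoterpenes in clusters and remaining leaf at several times, as both amount and percent labeling, remembering that stored oil lowers the percentage. An early lead in the clusters, together with your transcript data, would support them as the source.

If you need to feed isolated clusters, use them within a few hours and compare their unlabeled metabolites before and after. Try fresh ones for 15, 30, 60 and 120 minutes at 25 to 30 °C. A reasonable starting medium is 25 mM HEPES at pH 7.3, 200 mM sorbitol, 10 mM KCl, 5 mM MgCl2, 0.5 mM phosphate and 1 mM DTT. Add 2 mM ATP, 0.5 mM each of CTP, NADPH and NAD, and 0.1 mM thiamine diphosphate. Compare sucrose with 2 mM labeled pyruvate plus unlabeled glyceraldehyde 3-phosphate, which bypasses most of glycolysis.

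The quickest diagnostic is to give fresh and 16-hour clusters about 50 µM geranyl diphosphate with magnesium for an hour. Use deuterated substrate if possible, since stored oil can hide new product, and include boiled and no-substrate controls. If both make limonene, the synthase survives and upstream supply is the problem. If only fresh ones do, they also deteriorate overnight. If neither does, suspect isolation damage, shorten the bead treatment and keep everything cold, with PVP and XAD-4 to trap phenolics. Remove the resin before feeding because it also binds monoterpenes.

You could also be losing a small amount of product to evaporation. Use sealed glass vials with ample headspace, extract in the same vial, and check recovery with a limonene spike. Look for label in limonene and pulegone too, as short incubations may barely reach menthone.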